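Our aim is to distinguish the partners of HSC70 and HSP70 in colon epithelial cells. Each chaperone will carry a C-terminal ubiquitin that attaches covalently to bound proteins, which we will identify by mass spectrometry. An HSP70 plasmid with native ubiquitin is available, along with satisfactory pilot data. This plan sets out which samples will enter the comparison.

Only baits built with K48R ubiquitin will be compared. We will replace lysine 48 with arginine in both fusions and their nonconjugating controls, verify them by sequencing, and collect fresh HSP70 data. Copying the pilot design could leave HSC70 with virtually no partners while HSP70 performs normally, creating false specificity. The probable cause is proteasomal destruction driven by K48-linked chains, although this is inferred and the evidence covers one cell line. Before interpreting any difference, we will confirm recovery of known partners such as HOP, HIP and HSP90.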